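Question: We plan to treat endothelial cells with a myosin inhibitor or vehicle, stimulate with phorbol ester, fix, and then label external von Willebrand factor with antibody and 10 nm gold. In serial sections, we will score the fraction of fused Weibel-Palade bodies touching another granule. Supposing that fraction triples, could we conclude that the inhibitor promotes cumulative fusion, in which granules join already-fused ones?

Best answer: Many would worry about contacts lying outside the section plane, but your serial sections cover that.

You also have a label binding the structure under study in every group, and such labels can alter a process while it runs. This antibody does so in living cells given the actin disruptor cytochalasin E. That drug alone holds granules open without increasing cumulative fusion, but the pair raises it to roughly half of events, probably because trapped cargo stalls clathrin-mediated retrieval.

For that, the antibody must be present during secretion. Yours arrives after fixation, when nothing can fuse. Run the experiment as written and attribute a reproducible rise to the inhibitor. Report it as increased cumulative fusion judged by membrane contact, leaving open which step the inhibitor affects.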